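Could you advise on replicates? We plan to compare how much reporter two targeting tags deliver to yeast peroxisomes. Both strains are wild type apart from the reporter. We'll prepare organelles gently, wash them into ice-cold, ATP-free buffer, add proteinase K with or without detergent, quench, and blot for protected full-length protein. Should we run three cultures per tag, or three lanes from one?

Replicates help only if the band means what you think, and you are treating survival from a protease as proof of being inside. That can fail when an enzyme accompanies its substrate across the membrane. It is probably why blots undercount import in yeast expressing cytosolic TEV protease, where cargo is cut even after entry.

To travel that way, though, the protease must meet the cargo while import is running. Yours first meets it in washed organelles, on ice and without ATP, when import has stopped.

So the ordinary protection blot is appropriate. Grow three independent cultures per tag, since repeated lanes capture only loading and blotting variation. Process both strains side by side, and compare their protected bands within the linear range of detection.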